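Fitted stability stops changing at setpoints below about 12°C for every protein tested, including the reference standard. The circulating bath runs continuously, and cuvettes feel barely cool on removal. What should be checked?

Check the actual temperature inside the cuvette first. The samples are most likely stalling near 12°C while the setpoint keeps falling. Put a fine thermocouple in a buffer-filled cell, set 20, 15, 10 and 5°C, and compare each settled reading with a thermometer in the bath.

- If the bath is also warm, it lacks cooling power, which fits the continuous running if that includes the compressor. Clean the condenser, clear the vents, and check the fan and fluid level. Then run it on a short loop without the instrument. If it still won't cool, it needs servicing.
- If the bath is cold but the holder is warm, check the return flow. Clear kinks, airlocks and blockages, then shorten and insulate the tubing.
- If the holder is cold but the sample is warm, check cell seating, use a metal spacer for short path cells, and allow longer to equilibrate.

Ice on the cooling coil can also limit performance, so use about 30% glycol if the manual permits. With a Peltier holder, good coolant flow but poor cooling points to the element or controller.

Once cooling is restored, purge the compartment with dry nitrogen to prevent fogging. Repeat the affected points using measured sample temperatures, and check those just above 12°C too, since the error probably begins before the plateau.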